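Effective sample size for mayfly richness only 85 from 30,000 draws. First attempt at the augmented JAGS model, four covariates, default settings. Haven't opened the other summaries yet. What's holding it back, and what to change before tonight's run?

Most likely the model struggles to distinguish absent species from rarely detected ones, so richness mixes slowly. Check traces and R-hat for richness, omega and the community means and standard deviations first.

1. If slopes also mix badly, centre and scale the covariates, and drop one of any pair correlated above about 0.7.
2. If intercepts or standard deviations wander, use dnorm(0, 0.4) for community means and dnorm(0, 1) T(0,) for standard deviations.
3. If richness reaches the augmentation ceiling, raise it after tightening those priors. If it stays far below, trim it for speed.

Try load.module("glm") in a short pilot, then run three parallel chains of 100,000 iterations after 10,000 burn-in, aiming for an effective size above 400. If it still sticks, simplify the covariates. However, richness stuck near the observed count under a dbeta(0.001, 1) omega prior suggests the inclusion indicators rarely switch, which longer runs may not cure. Vary their starting values and report any persistent sticking.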